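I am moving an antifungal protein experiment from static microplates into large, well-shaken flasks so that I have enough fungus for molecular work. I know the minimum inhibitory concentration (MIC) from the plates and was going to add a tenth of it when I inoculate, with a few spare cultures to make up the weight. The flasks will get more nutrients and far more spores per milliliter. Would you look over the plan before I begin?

Your spare cultures might all stay empty. Despite extra nutrients and spores, shaken growth can vanish around MIC/60 and drop by roughly 95% around MIC/130. How widely this applies is uncertain, so measure it for your fungus.

Using your final flasks and conditions, halve the dose stepwise from MIC/16 to about MIC/1,000, keeping one culture untreated. Extend the series if necessary, weigh the mycelium, and scale up a dose that reliably allows partial growth. If you only need the immediate response, grow the fungus first and expose it for one to three hours.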